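A measure that responds to a side characteristic will misrank groups that differ in it. Consider nanoparticles crossing sheets of lung cells. Passage time is taken to describe the cells, but some lines lie beneath much deeper fluid, which possibly delays arrival. Additional cultures would only reproduce that delay.

In gene networks, connectivity partly reflects what a gene does. Disease genes are concentrated in certain jobs, so they usually look more exceptional than disease alone warrants. Drawing more random controls cannot help, whereas choosing controls with similar jobs can.

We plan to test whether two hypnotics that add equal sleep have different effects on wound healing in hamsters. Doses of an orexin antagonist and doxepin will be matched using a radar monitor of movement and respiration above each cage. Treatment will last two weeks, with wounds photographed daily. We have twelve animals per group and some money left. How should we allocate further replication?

Here too the groups are equated on a proxy, and any error tied to group membership survives averaging. Drowsy immobility is the side characteristic, comparable to fluid depth or gene function. If doxepin produces more of it, larger groups will merely tighten the interval around a false match, and healing due to extra sleep could be assigned to another mechanism.

Whether radar misreads hamsters must be checked. In mice, piezoelectric scoring uses the same cues and can have drug-dependent errors, especially overestimation under doxepin, probably from quiet waking. An equal score leaves duration unresolved.

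Spend first on an EEG/EMG subset, crossing each animal over vehicle and both drugs at the study's doses and hour, with washout and balanced order. Summarise light and dark phases separately. Make this subset large enough that the confidence intervals for total and NREM sleep can exclude drug differences that are substantial relative to the gain, and settle the doses before enlarging the healing groups.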